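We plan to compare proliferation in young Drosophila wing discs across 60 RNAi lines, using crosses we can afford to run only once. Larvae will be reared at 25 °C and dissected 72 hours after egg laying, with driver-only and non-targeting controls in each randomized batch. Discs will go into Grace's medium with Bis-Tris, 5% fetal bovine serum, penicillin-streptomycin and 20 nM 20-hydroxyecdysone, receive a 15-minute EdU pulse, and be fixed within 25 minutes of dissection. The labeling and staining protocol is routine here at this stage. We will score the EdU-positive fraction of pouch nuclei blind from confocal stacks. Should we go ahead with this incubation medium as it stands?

The medium would compromise this screen if it changed EdU labeling differently in RNAi and control discs, or suppressed labeling enough to hide real differences. The component most worth examining is 20-hydroxyecdysone, since it affects wing disc proliferation and some knockdowns could alter the response to it. Discs at 72 hours are also young, so 20 nM may not match the level they experienced in the larva.

The exposure, however, lasts at most 25 minutes. Ecdysone acts on proliferation mainly through transcription, and although early transcripts can appear within that time, changing the number of cells in S phase requires protein synthesis and cell cycle progression. S phase lasts hours, so nearly every labeled nucleus will already have been replicating at dissection. Even a line with altered hormone sensitivity has little time to respond to the dish. The same reasoning covers the absence of added insulin, which matters for sustained culture. Any immediate slowing of replication would mainly dim the signal, and routine use at this stage indicates that positive nuclei are readily scored.

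Serum can supply thymidine that competes with EdU, but all genotypes receive the same medium and the labeling already works. Bis-Tris can bind copper, but it is washed away before the click reaction. The antibiotics have no plausible appreciable effect over so short an incubation. Variation between preparations of medium is covered by randomization and the controls in each batch.

Some knockdowns may delay development, so that discs of equal age differ in stage. That bears on the later interpretation of a hit, but it arises in the larva and no change of medium would correct it.

The risk that this medium distorts the comparison is small, and reformulating it would replace a working protocol with an untested one for crosses that cannot be repeated. The screen should go ahead with the medium as it stands.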